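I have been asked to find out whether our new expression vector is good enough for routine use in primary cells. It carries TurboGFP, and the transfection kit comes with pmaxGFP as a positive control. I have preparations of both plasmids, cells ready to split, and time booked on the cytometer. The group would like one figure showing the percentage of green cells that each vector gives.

I should clone our exact reporter, translation start context included, into the kit backbone before comparing anything. TurboGFP is a close, nonaggregating relative of the kit's GFP, yet that substitution alone can lower both brightness and percent positive. Weakly expressing cells sink into autofluorescence, so the kit plasmid could win even if our vector were equally good.

That gives me three plasmids: ours (A), the kit backbone with our insert (B), and unmodified pmaxGFP (C). I'll transfect equimolar amounts into the target cells, gate on a nonfluorescent plasmid, and repeat on separate days.

For each day, I'll calculate A/B for the vector effect and B/C for the reporter effect, using both percentage and intensity. The requested figure would show only A/C, which is their product.

If A equals B and both fall below C, the insert explains the gap. If A falls below B, I'll examine the promoter and intron first. Evidence on the size of the reporter penalty is limited, so I need my own B/C.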